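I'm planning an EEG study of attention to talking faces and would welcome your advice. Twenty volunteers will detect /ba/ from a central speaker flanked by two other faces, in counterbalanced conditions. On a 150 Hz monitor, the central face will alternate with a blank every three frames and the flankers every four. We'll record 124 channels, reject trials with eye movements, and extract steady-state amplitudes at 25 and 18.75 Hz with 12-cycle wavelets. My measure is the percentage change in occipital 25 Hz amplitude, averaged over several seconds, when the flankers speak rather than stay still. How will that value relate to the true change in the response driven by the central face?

Let's start with what reaches the eye. Three frames on and three off at 150 Hz gives 25 Hz, while four on and four off gives 18.75 Hz. Could the display deliver something else? A wrong refresh rate would visibly displace both spectral peaks, and dropped frames would need to be frequent and tied to the speaking condition to bias our comparison. Both tags use whole frames, and nothing here suggests such a fault.

Now let's remove the central response and ask what the flankers would leave in our measure. Their harmonics, at 37.5 Hz and above, are well clear. A standard 12-cycle Morlet wavelet at 25 Hz has a spectral standard deviation of about 2.1 Hz, so 18.75 Hz lies three deviations away and passes at roughly 1% of its amplitude. Mouth movements can add sidebands nearer 25 Hz, but they modulate only a small part of each peripheral face. Those weak components are spread across frequencies and not locked to the central flicker, so they should add little.

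We would also be left with background EEG and muscle activity, since wavelet magnitude never falls to zero. This would appreciably shrink a percentage change if the tagged response were near the noise floor. However, a fixated face flashing fully on and off should drive a clear occipital response, and averaging flicker-aligned trials before taking the magnitude suppresses that background.

We should therefore expect your percentage to track the true change in the response driven by the central face closely, in both direction and size. If speaking flankers draw attention away and reduce that response, the value will fall accordingly, and if the response is unchanged, it should sit near zero.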